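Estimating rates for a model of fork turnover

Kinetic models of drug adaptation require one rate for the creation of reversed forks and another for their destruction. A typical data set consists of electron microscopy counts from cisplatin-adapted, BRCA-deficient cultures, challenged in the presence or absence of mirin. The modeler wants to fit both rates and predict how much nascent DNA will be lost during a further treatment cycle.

Do not equate formation with the mirin count and destruction with the difference. Both may be overestimated, because mirin also reduces detectable repriming gaps and possibly, on limited evidence, promotes reversal itself. Constrain destruction with mirin-sensitive tract shortening on DNA fibers from matching cultures. Constrain changes in formation with mirin-free counts from adapted and unadapted BRCA-proficient cells, remembering that these protect their forks but adapt less strongly. If tracts remain intact while gaps increase and protected reversal falls, model reduced formation. Without those measurements, leave the two rates unassigned.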